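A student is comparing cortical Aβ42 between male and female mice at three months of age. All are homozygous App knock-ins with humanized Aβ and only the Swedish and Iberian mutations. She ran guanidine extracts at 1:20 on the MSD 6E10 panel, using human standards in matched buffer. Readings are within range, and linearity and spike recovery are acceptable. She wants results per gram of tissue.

A standard curve converts signal to concentration on the assumption that sample and standard respond alike. Write the reading as R = fC/D, where C is the extract concentration, D is the dilution factor and f is the sample's response relative to the standard.

A substitution inside an antibody's epitope, such as Arctic within the 4G8 site, puts f in doubt. It calls for matched calibrators and a comparison of kits on real extracts, since the affected antibody may still be the more sensitive.

These mice have no such substitution. The Swedish changes lie just before the start of Aβ, and the Iberian change lies beyond the end of Aβ42. They alter cleavage, but the released Aβ42 has the same sequence as the human standard. With the matrix checks also satisfactory, take f as 1 and keep the present kit.

It follows that C = 20R. For R in pg/mL, an extract volume V in mL and a tissue mass m in grams, the content is 20RV/m pg/g. Calculate this for each mouse and compare the sexes as usual.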